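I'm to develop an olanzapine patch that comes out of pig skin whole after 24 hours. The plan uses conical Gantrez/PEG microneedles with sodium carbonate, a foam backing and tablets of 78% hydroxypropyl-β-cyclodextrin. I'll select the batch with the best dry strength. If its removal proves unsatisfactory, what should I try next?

Every batch would soak in the same concentrated solubiliser, and feeble interactions add up when an ingredient is that plentiful. I remember that buffer acetate, in vesicle-budding assays, possibly crowds cargo out of a coat protein's binding pocket. My abundant bystander is cyclodextrin, and its target would be the wet gel. Dry strength would then overstate durability, and I'd waste weeks making harder needles.

Cyclodextrin-rich tablets can indeed make this gel leave tips in skin within a day, though the mechanism is unproven. Glucose tablets don't. So next I'll try a gel that survives them: 15% PVA, 10% PVP and 1.5% citric acid, dried and cured at 130 °C for three hours. I'll test it for 24 hours under real and glucose tablets, then examine needles and unwiped skin microscopically.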